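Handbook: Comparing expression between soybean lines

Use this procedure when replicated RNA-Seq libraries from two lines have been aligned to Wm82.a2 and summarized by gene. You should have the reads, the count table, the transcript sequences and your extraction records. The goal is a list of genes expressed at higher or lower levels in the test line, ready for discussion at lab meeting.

1. Search all transcripts against nuclear and organellar rRNAs. Flag matches near or above 90% identity over 100 bases, and inspect marginal ones. This matters most because dozens of Wm82.a2 genes are really ribosomal DNA, and their descriptions may not reveal it.

2. Divide each library's rRNA reads by its total reads, counting each read once. Plot this fraction by line and extraction batch, since even poly(A) selection leaves variable amounts behind.

3. Drop flagged models before normalization and testing. A single difference in rRNA content moves them all one way, and cutoffs for significance, fold change and abundance can let them through, as can collapsing splice variants.

4. Retain ribosomal protein genes as a separate category, because they produce true mRNAs.

5. Present totals for each direction with and without rDNA models before discussing function. The block can supply a quarter or more of one side. Evidence on its size is sparse, so let your own totals decide, and expect little change when rRNA fractions are low and even.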